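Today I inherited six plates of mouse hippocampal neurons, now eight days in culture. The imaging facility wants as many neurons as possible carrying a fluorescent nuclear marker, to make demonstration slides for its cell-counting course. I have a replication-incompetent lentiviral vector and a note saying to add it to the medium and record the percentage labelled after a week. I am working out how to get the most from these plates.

These neurons have had eight days to wrap themselves in hyaluronan, so following the note would probably leave some beyond the vector's reach. I will loosen that layer with fresh bovine testicular hyaluronidase, adding a 90 U/mL stock as a third of the final volume alongside the vector. That gives 30 U/mL, which stays on for at least 48 hours. I expect more labelled neurons without added death. Because the modest evidence comes from rats, I will first compare labelling among NeuN-positive cells, and survival, at 0, 10 and 30 U/mL.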